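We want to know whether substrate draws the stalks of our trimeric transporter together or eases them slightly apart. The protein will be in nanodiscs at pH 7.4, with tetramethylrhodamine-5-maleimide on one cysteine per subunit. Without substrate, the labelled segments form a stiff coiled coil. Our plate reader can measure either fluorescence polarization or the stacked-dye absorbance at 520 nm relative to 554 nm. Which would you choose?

Consider how little independent movement your labels will have. When a probe is attached almost directly to a rigid structure, that structure dictates where it points. If the signal comes from two probes lying against each other, a poor angle can suppress it even at very short range, and a little disorder can restore it.

Your coiled coil may impose just such an angle on these rhodamines. Should substrate loosen the stalks and separate them modestly, the dimer band could strengthen, and you would announce that they converge. There is a precedent at one channel gate, where restricted orientation is the probable explanation. It doesn't establish what a transporter will do, but it leaves the sign of an absorbance change ambiguous.

Choose polarization, and calculate anisotropy with the instrument's G-factor correction. Stacking needs both closeness and freedom to orient, whereas energy transfer between identical rhodamines works across a gap, with a Förster distance of about 44 Å. Make one preparation at 0.6 dye per subunit and a control at 0.05–0.1, aiming for one trimer per disc. Higher anisotropy with substrate in the first indicates separation, and lower indicates approach, provided that the control hardly changes. Borrow a lifetime instrument to establish that neither substrate nor labelling level alters the mean lifetime. Once you have assigned the states this way, the absorbance ratio can be a convenient marker for telling them apart.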